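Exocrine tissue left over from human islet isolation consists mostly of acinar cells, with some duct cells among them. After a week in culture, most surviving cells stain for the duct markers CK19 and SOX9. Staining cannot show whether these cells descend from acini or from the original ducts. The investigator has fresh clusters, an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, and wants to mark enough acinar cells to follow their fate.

Deliver the viruses overnight at 4°C. At 37°C, acinar cells quickly turn duct-like, so the amylase promoter fades while the vectors are still arriving. Cold preserves acinar identity yet permits transduction, and Cre is probably made on rewarming, before the promoter shuts down. The exposure must also be long, since a few cold hours are unreliable.

On isolation day, wash the clusters twice in PBS and resuspend them in cold, serum-free Advanced RPMI with antibiotics. Add each virus at a volume of 100 × cell number ÷ infectious titre, and refrigerate overnight. Wash, then culture at 37°C with 5% fetal bovine serum, feeding every other day. Count GFP-positive cells per nucleus after about five warm days, because cold cells make almost no reporter. Expect up to roughly three in ten to be labelled.

Include a reporter-only control for leakiness, and confirm acinar specificity early, as rewarmed cells still lose amylase. The evidence is limited, so compare cold and warm overnight exposure within one donor. The approach does not carry over to lentivirus.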